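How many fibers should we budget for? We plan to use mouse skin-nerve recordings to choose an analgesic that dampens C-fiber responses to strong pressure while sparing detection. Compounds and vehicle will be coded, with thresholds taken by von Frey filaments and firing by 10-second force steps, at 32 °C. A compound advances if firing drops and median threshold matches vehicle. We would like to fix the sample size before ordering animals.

Best answer: Experimenter bias is the usual objection to hand-held stimuli, but your coded solutions take care of that.

What holds up the calculation is that a compound passes by showing no change on a scale with wide gaps. When readings are rounded to a few permitted values, different quantities get the same label, and group medians can coincide even in a large sample. A finer measurement made alongside will then seem to be the only thing affected.

Your spike counts are finely graded, whereas neighboring filaments often differ 1.5- to 2.5-fold. A fiber going from 4.2 to 6.5 mN reads 6.8 both times if the filament below is 4. You could therefore advance a compound that dulls detection, the very thing you meant to exclude.

Base your numbers on the force at the first spike during a continuous, feedback-controlled ramp. This is probably more sensitive, although the evidence is indirect. Pilot 0 to 100 mN over 10 seconds on each field's most sensitive spot, slow it if fibers fire almost at once, and then fix the rate and tip for all groups. Decide what threshold rise would disqualify a compound, and use the pilot's variation between fibers and between mice to find how many you need for a confidence interval that could exclude it. Advance a compound as sparing threshold only if its interval does so.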